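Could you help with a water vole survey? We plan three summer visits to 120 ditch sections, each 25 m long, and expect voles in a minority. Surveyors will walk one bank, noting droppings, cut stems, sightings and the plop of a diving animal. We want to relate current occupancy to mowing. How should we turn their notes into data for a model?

You have many probably vacant sites, repeatedly assessed on clues that need interpretation. If every clue is accepted, a few mistakes per round accumulate into a substantial overcount. Microscopists face this in developing brains, where a labelled nerve terminal that merely shifts between daily images gets logged as one disappearance and one birth.

Your equivalents could be stale droppings, stems cut by field voles, or a splash from the next section. I suspect that pooling them would overstate occupancy and could mask harm from mowing.

Keep a zero or one for each sign on each visit, and fix rules beforehand for grading individual observations. A clear, identifiable view inside the section could be unambiguous, while a brief glimpse or plop stays ambiguous. Ask a specialist whether any droppings are distinctive and fresh enough to confirm presence. Fit separate true and false detection probabilities for every sign, with unambiguous records forcing occupancy so that the two can be distinguished. Finally, set the false rates to zero and see how much occupancy and the mowing effect move.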